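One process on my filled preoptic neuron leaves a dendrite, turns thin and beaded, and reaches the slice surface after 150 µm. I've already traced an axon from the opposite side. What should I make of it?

My best bet is a thin dendritic branch, provided the axon you've already traced is convincing. Preoptic and other hypothalamic neurons often have fine, varicose dendrites, so being thin and beaded doesn't make a process an axon. This one is also cut at the slice surface, and injured dendrites commonly bead.

The next possibility is that this is the true axon and the other process was misidentified, since hypothalamic axons often arise from dendrites. It could also be a separate labeled fiber crossing the dendrite, including a collateral of your own cell's axon. Two axons on one neuron do occur, but I'd want molecular evidence before claiming that.

Start by examining the junction with a high numerical aperture oil objective, focusing in steps of about 0.3 to 0.5 µm. A real branch merges in the same focal plane, whereas a crossing fiber passes above or below and usually continues on the other side. Then compare the two processes. Gradual taper, spines or irregular swellings favor a dendrite. A smooth initial stretch followed by a constant fine caliber, small boutons and right-angle collaterals favors an axon. Beads that enlarge or fragment toward the surface suggest injury, especially if other cut dendrites look the same.

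If the distinction matters and the tissue is still stainable, try ankyrin-G immunofluorescence and inspect the first 50 µm or so of both processes. A labeled initial segment is strong evidence for an axon. A negative result means little unless neighboring initial segments stain at the same depth, because the antigen is sensitive to fixation.

For now, trace it to the surface, mark the ending as truncated, and tag it as a probable dendrite. Calculate dendritic length with and without it, and apply the same rule to every cell. If those 150 µm don't change your conclusion, save an image stack of the junction and carry on.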